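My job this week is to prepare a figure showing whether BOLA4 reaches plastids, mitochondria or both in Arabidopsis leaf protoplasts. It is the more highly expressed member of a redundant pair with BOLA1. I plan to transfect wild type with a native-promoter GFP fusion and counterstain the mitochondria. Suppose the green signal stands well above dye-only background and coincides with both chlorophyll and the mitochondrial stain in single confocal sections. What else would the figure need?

I should think about whether a wild-type image could leave an organelle off my list. That risk arises with the weakly expressed member of a redundant pair. Native-promoter BOLA1-GFP appears only in plastids in wild-type leaf protoplasts, yet it also labels mitochondria when BOLA4 is knocked out or a strong promoter drives it. If I were mapping BOLA1, I would image both of those conditions alongside wild type.

My protein is the abundant partner, though, and in the case I am supposing, it already labels both organelles I was asked about. There is no missing signal to account for. A knockout or a stronger promoter could add neither organelle to the answer, since both are already there under native control in wild type.

The ordinary checks are enough. I will keep the dye-only threshold, show the separate channels beside the overlay, and count the fraction of transfected cells with signal in each organelle. I will go ahead with wild type alone and report BOLA4-GFP in both plastids and mitochondria.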